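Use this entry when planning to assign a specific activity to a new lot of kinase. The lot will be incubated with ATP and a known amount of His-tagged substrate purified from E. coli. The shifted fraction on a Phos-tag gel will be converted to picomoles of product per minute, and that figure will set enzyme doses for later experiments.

Counting all shifted protein as product is customary, but it inflates specific activity if the substrate left E. coli already phosphorylated, which can happen even without a kinase domain.

1. Compare substrate with and without alkaline phosphatase on a Phos-tag gel. A slow band that turns fast reveals existing phosphate.
2. If it does, treat the batch to increase the unphosphorylated form, then remove the phosphatase, which would oppose the kinase.
3. Stop one reaction at time zero. If any phosphate survives treatment, this lane measures its shift.
4. Subtract that starting fraction, and calculate specific activity from the increase alone.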